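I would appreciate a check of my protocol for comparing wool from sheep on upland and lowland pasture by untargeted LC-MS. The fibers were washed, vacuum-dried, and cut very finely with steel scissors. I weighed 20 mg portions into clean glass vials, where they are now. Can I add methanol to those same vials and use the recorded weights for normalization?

The peaks in an untargeted run come from everything the solvent dissolves, whether it belongs to the sample or its container. That becomes a particular problem when fibers are milled with steel beads in plastic tubes, because the scuffed walls release contaminants into organic solvent and these can suppress analytes. Such powder should be moved dry to a clean tube and reweighed.

Your wool was cut with scissors and sits in glass, so no abraded plastic is involved. Use the same vials, since another transfer would only cost you material.

Give each vial 1 mL of methanol and one hour of sonication in iced water. Clarify by centrifugation, withdraw equal volumes, and dry them under vacuum without heat. Reconstitute each in 100 µL of equal parts acetonitrile and water for injection from a glass insert.

Process empty vials alongside the wool, and drop any feature weaker than three times its blank value. Then divide by the weights you already recorded and compare the pastures.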